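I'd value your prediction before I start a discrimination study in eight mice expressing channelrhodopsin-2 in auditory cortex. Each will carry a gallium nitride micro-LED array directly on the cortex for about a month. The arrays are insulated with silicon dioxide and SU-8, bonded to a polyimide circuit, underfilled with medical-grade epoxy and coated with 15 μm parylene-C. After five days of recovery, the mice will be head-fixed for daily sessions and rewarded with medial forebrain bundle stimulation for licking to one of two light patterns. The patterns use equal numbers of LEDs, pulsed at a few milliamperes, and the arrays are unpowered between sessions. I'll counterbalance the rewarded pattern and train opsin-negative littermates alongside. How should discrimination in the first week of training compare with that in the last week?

I see two things changing over the month: the mice gain practice, and the implant ages. My first concern is that fluid could reach the conductors and kill LEDs, degrading the patterns just as the animals learn them. To reverse the learning trend, that would have to remove a substantial part of a pattern. But gallium nitride is chemically robust, the bonds are underfilled, and 15 μm of parylene-C over further insulation is a substantial barrier for a few weeks. Leaving the arrays unpowered between sessions also limits voltage-driven corrosion. I would expect an occasional failed LED or device, with most arrays remaining usable.

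Next I wonder about tissue growing under the array. A thin fibrous layer would dim and blur the light, but LEDs directly on the cortex at a few milliamperes should have some margin above the channelrhodopsin threshold. Unless the patterns are very finely spaced or barely detectable, modest scattering should matter less than practice. Five days of recovery may leave some early inflammation, which would, if anything, hold back the first week.

I also consider whether the mice could use visible light or warmth. Equal LED numbers reduce overall intensity differences without removing positional cues, but the opsin-negative littermates test this directly, provided they receive the same training and effective reward.

I therefore expect discrimination to be clearly better in the last week. Early sessions should be near chance, with licking to both patterns, although quick learners may begin separating them within that first week. By the end, most opsin-positive mice should lick reliably to the rewarded pattern and withhold more to the other, while the littermates stay near chance. I would follow hits and false alarms together as d′, and check LED current and voltage periodically so that any sudden drop in one mouse can be traced to its device.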